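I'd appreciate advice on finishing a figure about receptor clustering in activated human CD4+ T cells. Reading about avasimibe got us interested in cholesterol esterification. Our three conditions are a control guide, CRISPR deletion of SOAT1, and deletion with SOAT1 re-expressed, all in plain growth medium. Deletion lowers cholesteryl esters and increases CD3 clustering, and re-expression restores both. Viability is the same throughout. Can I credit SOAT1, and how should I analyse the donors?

A rushed review might call your clustering an off-target sphingolipid effect, and that would be mistaken. That worry arises when cells receive avasimibe, which suppresses glucosylceramide synthase as well as SOAT. Yours never received the drug. You removed the gene, and putting it back reversed the phenotype, so pactimibe and eliglustat controls are unnecessary.

Go ahead with the ordinary analysis. Average clustering per donor and condition, make paired comparisons of deletion against control and rescue, and show esters and viability alongside. You can conclude that SOAT1 limits CD3 clustering in these cells.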